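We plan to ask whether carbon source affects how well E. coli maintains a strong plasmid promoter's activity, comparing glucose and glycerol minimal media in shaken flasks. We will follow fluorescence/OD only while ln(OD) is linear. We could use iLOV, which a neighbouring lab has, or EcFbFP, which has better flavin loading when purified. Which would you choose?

Most people would worry about one culture reaching stationary phase first, but your exponential window takes care of that. My concern is that you will read output from what remains inside cells. Whenever removal differs between conditions, it can pass for a difference in synthesis. Searches for drug-induced metabolites can miss the active one because its cellular level drops, possibly through export.

Your reporter can likewise dwindle while its promoter keeps working. With strong expression in minimal medium, EcFbFP and PpFbFP can give falling fluorescence/OD, owing partly to degradation and possibly to a lack of flavin for new protein. The fall happens to be worse in glycerol than glucose, so you could report carbon regulation that doesn't exist.

Choose iLOV, which reports more faithfully in cells despite its poorer loading. Put YFP or GFP behind the same promoter, in the same vector and host, and grow both constructs aerobically on each carbon source. Subtract the ratio for nonexpressing cells, since iLOV is dim, and call a difference regulatory only if the benchmark reproduces it.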